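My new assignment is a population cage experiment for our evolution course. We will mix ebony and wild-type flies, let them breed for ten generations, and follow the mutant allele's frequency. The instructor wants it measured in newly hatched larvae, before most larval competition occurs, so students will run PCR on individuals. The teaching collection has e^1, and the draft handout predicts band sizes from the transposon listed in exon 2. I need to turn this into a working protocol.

I must test the lesion in dark homozygous adults before founding any cage. I will amplify across the annotated site beside wild-type DNA, and a normal-sized band in the dark flies will rule out the handout's assay. That can happen with e^1, although results are mixed across labs and our stock may differ. Students would then score the allele as absent however common it was. Even a working transposon primer would leave homozygotes looking heterozygous.

Any loss of ebony function suits this course, so my plan is to use e^11.

1. I will outcross it to our wild type for about six generations to reduce background differences.
2. I will compare overlapping amplicons across the gene in homozygous mutants and wild type, then sequence the shortened product to locate the deletion of roughly 500 bp.
3. I will place primers outside both breakpoints. A wild-type product of L bp becomes about L − 500, so 1,000 bp becomes about 500 bp, and heterozygotes show both.
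4. I will test known heterozygous hatchlings with the students' extraction method, because the short product can dominate. A trial intercross should approach 1:2:1.
5. If loss of the product needs confirming, I will use a western blot. Ebony protein is undetectable in e^11, but its mRNA can be elevated, so quantitative RT-PCR would mislead me.
6. Students will calculate frequency as (2 × homozygous mutants + heterozygotes) / (2 × larvae scored).

If the instructor insists on e^1 and it fails my test, I will sequence both founding stocks for a tightly linked polymorphism and validate it on known genotypes. A larval-visible balancer works for controlled crosses, but it would distort a cage, and many balancers carry ebony mutations themselves.

A failed test would not mean that e^1 is functional or has no insertion elsewhere. Nor will I assume that the two alleles behave alike, so any surprising phenotype will need independent confirmation, for example by RNAi.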